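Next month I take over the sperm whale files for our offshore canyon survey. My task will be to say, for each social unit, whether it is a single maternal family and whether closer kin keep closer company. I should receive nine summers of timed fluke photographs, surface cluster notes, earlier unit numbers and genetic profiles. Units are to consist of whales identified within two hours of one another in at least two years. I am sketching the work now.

These questions depend on what happens inside a unit, and the rule never counts days apart. It can join two matrilines that are often seen separately, as is known from one Eastern Caribbean population.

I'll retain the earlier numbers and examine each well-covered summer separately, because divisions can fade. My index will be 2x/(a+b), where x is days in a shared cluster and a and b are each whale's days identified. Eigenvector modularity above about 0.3 will flag possible subsets, with absolute eigenvector values under 0.1 marking uncertain members.

Next I'll carry those subsets into other summers and compare same-day identification within and between them, without mother–calf pairs. Much less between them means a gap. Whether that reflects actual parting or a widely spread, partly photographed unit will remain open. Sparse summers get recorded as cohesion unknown.

For an enduring gap, I'll start with one unit and labelled subsets. Steadily merging units can keep both numbers, and any between-unit test gets repeated without them. Wherever there is a gap, I'll analyse kinship both pooled and split.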